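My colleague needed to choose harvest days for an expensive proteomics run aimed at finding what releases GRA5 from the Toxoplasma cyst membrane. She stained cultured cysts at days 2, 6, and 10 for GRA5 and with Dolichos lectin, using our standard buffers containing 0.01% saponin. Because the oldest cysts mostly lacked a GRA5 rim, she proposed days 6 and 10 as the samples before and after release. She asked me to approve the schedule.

I advised waiting, because the release may be happening during staining. Continuous saponin can strip GRA5 from mature cysts while largely sparing young ones. She should give fresh fixed coverslips 0.01% saponin once for 10 minutes, then wash, block, and stain without detergent. This pulse leaves walls at days 1 to 3 unstained by the lectin, so each age also needs companions kept in saponin or 0.2% Triton X-100. If mature rims survive the pulse, extraction is the likely explanation, and her images give no reason to choose those harvest days.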